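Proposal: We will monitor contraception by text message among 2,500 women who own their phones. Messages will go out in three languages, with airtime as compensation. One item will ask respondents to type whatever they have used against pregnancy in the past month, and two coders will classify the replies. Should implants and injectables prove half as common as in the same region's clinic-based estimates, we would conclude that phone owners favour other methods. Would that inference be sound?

Review: The typed reply requires each respondent to summon the answer without cues. Measures of that kind capture what comes to mind and seems relevant, which can be less than what people do. Arrangements needing no daily attention are probably among the easiest to overlook.

A woman with an implant may have done nothing about it all month, and type "nothing". Two coders would agree perfectly on her reply and both misclassify her. Your estimate would be low, and a property of the question would be reported as a preference of phone owners.

In interviews, naming each method can reveal a good deal of modern use as well as withdrawal and periodic abstinence. Implant and injectable reports double in some settings, which would be enough to explain your whole supposed gap. That evidence is mixed, however, and its extension to text messages is a conjecture.

Please settle it in a pilot. After the free reply, send every participant a short description and a yes-or-no question for each method she omitted, keeping the one-month window. Tabulate each method before and after these messages, and request insertion or injection dates for new reports. A rise supported by plausible dates would point to omission. Only if the gap persists should you go on to examine who owns phones and how the clinic estimates were made.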